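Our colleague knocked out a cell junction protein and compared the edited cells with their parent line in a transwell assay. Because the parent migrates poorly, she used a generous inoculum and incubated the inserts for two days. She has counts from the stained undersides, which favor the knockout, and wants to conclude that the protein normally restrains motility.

Counts like these arise when cells settle on a membrane, get free of their neighbors and crawl through pores. On a crowded membrane, getting free can become the limiting step. The parent may stay on top because it is stickier, and the knockout could then appear faster even if it crawls more slowly.

She should seed both lines at about 2 × 10⁴ cells per 24-well insert and fix early, with a parallel set at 2 × 10⁵. Reasonable pilot times are 4, 8 and 16 hours, kept below the doubling time. Looking at the top before swabbing will identify which times leave both sparse samples mostly single, and she should use the earliest of these that is countable. Poor migration calls first for whole-membrane counts and extra inserts.

She can then compare knockout-to-parent ratios between densities at the same time point. Dense assays do not always mislead, and similar ratios would make crowding an unlikely explanation. Differing ratios should be reported separately, with the sparse one taken as the better estimate of individual motility.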